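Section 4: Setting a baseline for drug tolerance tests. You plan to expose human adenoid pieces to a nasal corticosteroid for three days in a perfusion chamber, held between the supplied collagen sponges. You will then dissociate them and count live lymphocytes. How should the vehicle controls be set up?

A final count comes from whichever cells stayed in the piece and survived. Between sponges, perfused adenoid and tonsil shed immune cells and lose viability, so even vehicle controls end up depleted. Agarose improves both retention and survival.

Remove the sponges from every chamber. Cover four 3 mm cubes with 300 µL of 0.5% agarose at 40 °C, and start perfusion once it sets. If you later test anti-CD19 CAR T cells, keep the tissue embedded, because a few enter from the medium and reduce B cells in about two days.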